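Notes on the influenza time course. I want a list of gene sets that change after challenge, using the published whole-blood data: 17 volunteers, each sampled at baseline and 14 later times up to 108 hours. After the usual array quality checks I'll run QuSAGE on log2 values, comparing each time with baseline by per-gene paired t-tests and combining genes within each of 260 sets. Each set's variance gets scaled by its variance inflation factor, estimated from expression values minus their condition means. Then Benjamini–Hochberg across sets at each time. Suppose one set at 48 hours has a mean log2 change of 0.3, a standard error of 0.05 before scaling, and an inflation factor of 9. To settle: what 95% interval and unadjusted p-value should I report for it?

The inflation factor converts a standard error that assumes independent genes into one that allows for their correlation. It must therefore describe the quantities being tested, which here are within-person changes. Pairing cancels stable subject differences, but subtracting condition means leaves them in, so this factor partly measures how genes covary between people. In whole blood, stable differences in cell composition can make that contribution large.

Mechanically, the standard error becomes 0.05 × √9 = 0.15. Approximating with t on 16 degrees of freedom gives an interval of −0.02 to 0.62 and p ≈ 0.06. I shouldn't report these, because 9 could be too high or too low for the changes. A factor of 4 would give p ≈ 0.008, and 16 would give p ≈ 0.15.

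I'll re-estimate the factor from each volunteer's 48-hour-minus-baseline differences, then report 0.3 ± 2.12 × 0.05 × √(new factor), with the corresponding p-value. Every set and time needs this correction before Benjamini–Hochberg.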